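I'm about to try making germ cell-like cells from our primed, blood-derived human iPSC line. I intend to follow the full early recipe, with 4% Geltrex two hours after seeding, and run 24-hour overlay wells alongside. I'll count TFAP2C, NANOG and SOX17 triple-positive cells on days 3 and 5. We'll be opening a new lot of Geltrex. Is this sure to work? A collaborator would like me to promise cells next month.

It's the right first attempt, and it works in several embryonic and induced lines and in different media, but that doesn't guarantee your line with a new lot. Make this run a pilot and record the lot number.

Use a single suspension at 30,000 cells/cm², a 1% Geltrex coat, and mTeSR containing 10 µM Y-27632. Remember to include the inhibitor in the two-hour overlay. At 24 hours, move both groups to 4% Geltrex without it, and replace that medium every day. Resist adjusting anything yet.

Success means a few percent of all cells being triple-positive on day 3, so image enough fields to find a small population and size your promise accordingly. The late wells will probably hold mainly cysts or amniotic tissue on day 5, without your target cells.

Should the late wells draw level, the wait has only slowed induction. Should both groups be negative, examine the line, the matrix and your staining. If the early wells are clearly ahead at both counts, keep that whole schedule, reserve more of the lot, and give your collaborator a date.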